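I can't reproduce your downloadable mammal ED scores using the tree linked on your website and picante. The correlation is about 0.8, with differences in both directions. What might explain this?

My best bet is a different metric. Published ED normally uses fair proportion, but picante also offers equal splits, which shifts scores both ways. Run evol.distinct(tree, type = "fair.proportion", scale = FALSE) on the full tree before dropping any species.

If the gap remains, check these:

- The scores may be medians or means across many trees, which no single tree will reproduce. Disagreement concentrated in species without DNA data suggests this, so summarise at least 100 trees.
- The tree and scores may be different releases, so compare dates and species counts, and join by name.
- Older scores include corrections for polytomies and missing species, while EDGE2 scores incorporate relatives' extinction risk. Either needs the original method.

Failing that, request the exact trees and script, and cite the downloaded scores by version meanwhile.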